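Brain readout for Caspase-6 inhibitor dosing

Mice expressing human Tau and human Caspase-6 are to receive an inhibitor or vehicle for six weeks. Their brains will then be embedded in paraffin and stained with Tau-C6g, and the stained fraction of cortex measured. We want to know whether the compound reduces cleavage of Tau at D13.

The natural first move is to compare stained area between treatment groups. However, Tau-C6g stains even wild-type brain, whose Tau reportedly does not carry the epitope, so an effective compound could look inactive.

1. Stain wild-type, vehicle and positive-control sections together, each with a neighbour lacking primary antibody. Correct background on those neighbours first, so that detection reagents cannot confuse the result.
2. Reject the readout if wild-type brain still stains. This check matters most, because the vehicle group cannot reveal a false signal.
3. If wild-type brain is clear, preadsorb with Caspase-6-digested Tau and, separately, undigested Tau. Loss of signal with the digest alone ties staining to the cut.
4. Do not credit the drug for an absent blot band. The antibody detects digested recombinant Tau, but its performance on brain lysate is not established.
5. Consider the D421 cut as a separate endpoint. One antibody against it, and possibly others, stains mice expressing both human proteins while leaving controls blank, though it says nothing direct about D13.
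6. Judge the inhibitor by Tau-C6g only if steps 1 to 3 pass. Otherwise, choose another assay before dosing.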